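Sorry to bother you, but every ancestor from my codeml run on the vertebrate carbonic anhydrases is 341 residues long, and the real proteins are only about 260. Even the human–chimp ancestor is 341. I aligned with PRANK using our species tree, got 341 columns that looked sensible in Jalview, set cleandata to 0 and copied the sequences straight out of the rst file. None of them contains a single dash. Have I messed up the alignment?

No, this is normal, and your alignment is probably fine. With cleandata = 0, codeml treats gaps as missing data and assigns every ancestor a residue in all 341 columns. You just need to infer the gaps separately:

1. Recode the alignment as 1 for a residue and 0 for a gap, marking missing ends of partial sequences as unknown.
2. Reconstruct those states on the same tree, for example by parsimony in phangorn.
3. Delete the positions inferred absent from each ancestor, matching nodes by their descendants because numbering differs between programs.

Alternatively, give your alignment and tree to FastML or GRASP, which infer indels for you. Keep cleandata at 0, since 1 discards every gapped column. Afterwards, your human–chimp ancestor should be about 260 residues and nearly identical to human.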